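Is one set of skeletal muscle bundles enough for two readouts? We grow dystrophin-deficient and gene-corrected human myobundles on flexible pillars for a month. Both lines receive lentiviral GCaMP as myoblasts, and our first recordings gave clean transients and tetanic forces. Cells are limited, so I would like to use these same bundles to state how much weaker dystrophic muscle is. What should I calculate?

You need additional bundles first. Ca²⁺ overload contributes to dystrophic damage, and a month with a Ca²⁺-binding protein could ease that damage while costing healthy bundles some force. Your comparison would then understate the weakness. This concern rests on limited cardiac evidence, so check it in your muscle.

Prepare both lines untransduced, with empty vector and with GCaMP. Divide mean dystrophic force by mean corrected force in each condition. One minus the untransduced ratio is your answer. A clearly higher ratio with GCaMP than with empty vector means the reporter is hiding disease.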